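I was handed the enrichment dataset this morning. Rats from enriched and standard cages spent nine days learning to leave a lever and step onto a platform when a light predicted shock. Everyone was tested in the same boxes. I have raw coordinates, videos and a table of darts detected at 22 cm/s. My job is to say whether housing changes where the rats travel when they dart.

The usual move would be to tally zones between each dart's onset and offset, but that captures only the quickest stretch of a run. If enriched rats speed up late and standard rats early, I could report platform activity in one group and lever activity in the other when both take the same route.

So I'll add a second of track at each end and classify again. After joining fragments under 0.8 s apart, I'll give every dart two labels, one per window, choosing from lever, platform, both and neither. Visit order will give me direction. Counts and speeds stay with the unextended darts.

Each label set gets a multinomial model with housing × day and per-rat intercepts and day slopes. I'll present predicted probabilities from both.

I can't assume a second suits these boxes, so I'll check speed profiles and video, and try half and double. Wider windows also collect zones by chance, so I need equally long dart-free stretches matched for rat, cue period and starting zone. I'll mark any overlap with shocks or adjacent darts.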